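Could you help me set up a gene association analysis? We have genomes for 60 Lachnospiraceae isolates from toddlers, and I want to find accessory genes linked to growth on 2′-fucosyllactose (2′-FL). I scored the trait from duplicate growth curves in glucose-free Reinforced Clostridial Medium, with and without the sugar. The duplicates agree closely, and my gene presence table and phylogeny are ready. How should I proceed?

Secure the trait labels before fitting anything. Your broth can conceal 2′-FL use that appears in yeast-Casitone medium, and duplicates share that bias. Hidden users would put the relevant genes into your negative group and weaken the associations. This effect is known from one clostridial species, so test whether it applies to yours.

1. Relabel growth-only negatives as undetermined, even those that thrive on glucose.
2. Culture the panel in both media with 1% 2′-FL for 48 hours. Include no-sugar, glucose, uninoculated and known-user controls in each.
3. Assess remaining 2′-FL by thin-layer chromatography against 2′-FL, lactose and fucose standards, and measure fermentation acids.
4. Code an isolate positive when depletion accompanies extra growth or acid in either medium. Code "use not detected" when the sugar survives in both while the known user consumes it.
5. Reserve further media mainly for negatives whose intact GH95 fucosidase has a signal peptide or comes with a fucosyllactose transporter, binding protein included. Check both features, but never assign a phenotype from genes.

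Then run a phylogeny-aware association test, leaving out unresolved isolates.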